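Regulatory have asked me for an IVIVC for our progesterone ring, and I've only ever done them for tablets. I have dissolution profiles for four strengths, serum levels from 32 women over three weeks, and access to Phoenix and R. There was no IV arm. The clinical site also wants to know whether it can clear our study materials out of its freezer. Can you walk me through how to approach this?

Ask the site to keep everything until you have an inventory, especially any used rings. Their residual progesterone, compared with unused rings from the same batches, gives each woman's total in vivo release, which is your best anchor without an IV arm. Have rings and serum shipped frozen with their wear records, and check that consent covers further assays.

Before modelling, look for a ceiling. Progesterone can apparently saturate the small volume of vaginal fluid, so higher loadings in same-sized matrix rings may deliver the same dose despite separating in sink tests. Overlapping curves in plain aqueous medium are a warning. Confirm by checking whether ring loss and AUC level off.

I'd then aim for a Level A correlation. Ask Regulatory what it must support, and check which strengths the women received. You need at least two, preferably three, distinct release rates, and different strengths may not provide them.

Correct serum for endogenous progesterone first. Predose subtraction works for postmenopausal or suppressed women, but is unreliable if they were ovulating. Take your unit impulse response from published IV data and deconvolve each woman's profile in Phoenix, using the IVIVC Toolkit if licensed. Avoid oral data because of extensive first-pass metabolism. Compare cumulative input with ring loss, remembering that released drug isn't necessarily all absorbed, and vary clearance to see how much the borrowed value matters. If you sampled after removal, Wagner-Nelson is a useful cross-check.

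Next, plot in vivo input against in vitro release in milligrams, since rings rarely approach exhaustion. If the Levy plots agree, use one time scaling for all strengths. One factor can't reproduce a ceiling, so in that case fit each dissolution profile as a burst plus two exponentials, and divide both rates by the factor that reproduces that strength's mean ring loss. Fit those factors against loading and only interpolate. Agree this with Regulatory, since common scaling is normally expected.

Then reconvolve to predict serum levels. The usual limits, borrowed from FDA's extended-release oral guidance, are a mean absolute prediction error of 10% or less for AUC and Cmax, with no formulation above 15%. If all four strengths were dosed, hold a middle one back for external validation, interpolating its factor. With sparse sampling or a ceiling, a population model of serum and ring loss in Phoenix NLME or nlmixr2 is the better route.

If Level A fails, offer a Level C relationship between in vitro release and AUC, supported by the ring residuals, over any range where AUC still rises. That can help justify specifications, though it generally won't support a biowaiver.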